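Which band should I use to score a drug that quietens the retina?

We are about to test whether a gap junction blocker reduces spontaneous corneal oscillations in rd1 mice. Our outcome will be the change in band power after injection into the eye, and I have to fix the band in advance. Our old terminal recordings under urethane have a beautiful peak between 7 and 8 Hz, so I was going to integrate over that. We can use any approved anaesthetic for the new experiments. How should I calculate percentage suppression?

Your band needs changing first, because it reflects the urethane. That drug slows the rd1 oscillation and squeezes its peak to around 1 Hz wide. With ketamine/xylazine, the peak sits at 10-15 Hz, in line with isolated retina, and is about 5 Hz wide. A 7-8 Hz window would then measure mostly background, and a useful drug could look inactive. Staying with urethane would mean testing your blocker on an already altered oscillator.

I would proceed as follows.

1. Use intraperitoneal ketamine at 87.5 mg/kg with xylazine at 10 mg/kg in every group. Top up with 10% ketamine doses before it wears off at about an hour.
2. Leave out benzodiazepines, since diazepam almost eliminates the signal you want to score. Isoflurane and barbiturates are also doubtful choices.
3. Keep the mice breathing on their own, with heads fixed and whiskers taped back. Record in the dark with a 0.1-500 Hz passband and 2 kHz sampling.
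4. Cut the baseline into five-second epochs, filter at 1-45 Hz, drop artefacts and average each eye's spectra.
5. Fit an aperiodic background plus Gaussians to log power. Read the centre from the mean, and multiply the standard deviation by 2.355 for the width at half maximum.
6. Make sure the peak is absent from healthy eyes and independent of breathing and pulse.
7. Fix your band at the median baseline centre, probably 11-13 Hz, with the median width enlarged to cover the variation in centres.
8. Integrate power above the background within that band, in linear units. Calculate suppression as 100 × (1 − after/before), and compare it with vehicle injections.

Do not reuse the old recordings as controls. Direct evidence on these anaesthetics is sparse and says nothing about awake mice, so confirm the peak in your own baselines before locking the band.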